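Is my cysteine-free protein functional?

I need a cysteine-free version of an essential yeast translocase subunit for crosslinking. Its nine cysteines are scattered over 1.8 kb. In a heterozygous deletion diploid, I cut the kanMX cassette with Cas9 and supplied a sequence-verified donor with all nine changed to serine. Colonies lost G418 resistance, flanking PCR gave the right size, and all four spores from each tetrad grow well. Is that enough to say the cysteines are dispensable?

Not yet, because you have not shown that they are gone. The intact homolog can also serve as a repair template, restoring some or all of the cysteines. Those outcomes give the same marker loss, PCR size and healthy spores.

Sequence the entire gene from haploids of several independent transformants and check all nine codons. With an unmarked donor, sequence all four spores of a tetrad and expect two complete mutants and two wild types. Mixed peaks in a haploid suggest an extra wild-type copy. If another transformant gives only two live spores, sequence its edited allele, since it could be complete and lethal. I cannot give you a dependable loss rate, but these reads will settle your case.

Treat any retained cysteine as untested. If some keep returning, put the full allele with its native promoter on a centromeric plasmid in the original diploid. Sporulate, select haploids with both deletion and plasmid, and sequence again. Compare growth with wild type on the same vector, because copy number varies.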